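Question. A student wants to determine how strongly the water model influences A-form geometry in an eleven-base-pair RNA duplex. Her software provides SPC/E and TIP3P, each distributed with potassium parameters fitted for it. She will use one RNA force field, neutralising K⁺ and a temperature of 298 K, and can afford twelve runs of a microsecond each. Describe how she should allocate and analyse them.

Model answer. Each option on offer consists of two parts fitted to go together. Comparing such options confounds the parts: however clear the difference, nothing in the data says which produced it.

Six runs per default setup would therefore mix water with potassium. It happens that the K⁺ fitted for SPC/E associates more with phosphates and the major groove, and this is the likely main source of the greater inclination in SPC/E. She would exaggerate the influence of water, although that influence is probably not zero.

She should exchange the ion sets between waters, giving three runs to each of four combinations, all with the same box size and ion number. Let I(w,p) be mean inclination in water w with ion set p, omitting two pairs at each end, and write S for SPC/E and T for TIP3P. The ion effect is

[I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2.

Subtracting this from I(S,S) − I(T,T) gives the water effect. If the two swaps disagree by more than replicate scatter, she should report a water–ion interaction. Since identical ion numbers need not give identical occupancy, she should also count first-shell cations, within roughly 3.5 Å of any RNA atom, and test whether these rise along with inclination when the SPC/E ions are used.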